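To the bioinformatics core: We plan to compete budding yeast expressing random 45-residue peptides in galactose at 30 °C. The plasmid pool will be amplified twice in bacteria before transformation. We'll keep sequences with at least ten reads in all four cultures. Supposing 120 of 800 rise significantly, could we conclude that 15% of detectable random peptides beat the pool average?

From the core: Your percentage treats each different sequence as a separate draw, although the collection is copied before it is counted. Copying can turn one original into many slightly altered versions. These tend to behave alike, so a single success gets recorded repeatedly.

Here the copying happens in both bacteria and yeast. Mutant descendants could exceed ten reads and, coming from a shared stock, turn up in all four cultures. If one family supplied most of your risers, 15% would be much too high. If a large family sank, it would be too low. Either way, your interval would be too narrow.

For a yeast pool this is only a suspicion, which the sequences can settle. Count mismatches between every pair, including the constant flanks. Unrelated peptides should differ at about 42 of the 45 random positions, so pairs differing at one or two are relatives. Run single-linkage clustering at several cutoffs and choose one where membership is stable. Represent each family by its member with the smallest standard error for fitness. Then divide significantly rising representatives by total families, and calculate your interval from those counts.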